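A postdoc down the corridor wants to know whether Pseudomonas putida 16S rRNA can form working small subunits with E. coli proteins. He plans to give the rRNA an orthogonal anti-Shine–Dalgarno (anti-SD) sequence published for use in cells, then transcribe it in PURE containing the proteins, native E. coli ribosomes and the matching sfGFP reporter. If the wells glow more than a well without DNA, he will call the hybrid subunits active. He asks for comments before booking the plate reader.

His control cannot tell him which ribosomes made the sfGFP. In E. coli PURE, results for wild-type translation of orthogonal reporters differ between labs, from undetectable to about 10% of normal expression. At the upper end, dead hybrids would pass his test.

He should first leave out the engineered rRNA and run three conditions in triplicate: the orthogonal reporter, a normal-SD reporter and a no-30S blank. Both reporter conditions get native subunits at his working concentration. If the orthogonal wells match the blank, he keeps the pair once matched subunits give signal.

If they exceed it, one option is to replace the standard strong SD and the engineered rRNA's anti-SD with their complements. With reconstituted E. coli subunits and sfGFP in PUREfrex 2.0, this lowers leak roughly fourfold. Signal then depends strongly on protein bS1, so he should supply it, starting at 0.5 µM. The advantage is not established for hybrids among native subunits, so the replacement gets the same test.

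His first booking should be for those nine wells, using the pair he already has.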